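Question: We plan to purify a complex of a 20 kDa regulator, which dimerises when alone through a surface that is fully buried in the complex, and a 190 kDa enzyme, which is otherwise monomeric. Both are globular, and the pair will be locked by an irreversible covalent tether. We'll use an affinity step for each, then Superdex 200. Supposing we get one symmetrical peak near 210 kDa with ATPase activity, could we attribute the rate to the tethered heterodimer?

Best answer: A subunit that pairs with itself is a reason to ask what else could sit under your peak, since assemblies of similar size are easily read as one. With EGFR/HER2, even coiled coils, two affinity steps and gel filtration can leave roughly half the dimers as EGFR homodimers, confounding a bulk rate.

That concealment depends on the competitor eluting with the product. Your homodimer would be 40 kDa, about a fifth of the complex's mass, and this column readily separates globular proteins so different. The covalent link also stops the regulator leaving to find another partner afterwards.

So yes. Pool the peak, assay it as planned and report the rate for the tethered heterodimer.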